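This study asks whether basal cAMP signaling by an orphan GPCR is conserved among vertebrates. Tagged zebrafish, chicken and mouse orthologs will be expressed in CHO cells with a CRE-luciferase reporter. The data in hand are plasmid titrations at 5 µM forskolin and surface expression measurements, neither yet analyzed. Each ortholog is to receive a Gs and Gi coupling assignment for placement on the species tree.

No assignment will rest on the existing titrations alone. Simultaneous Gs and Gi activity can yield an increase, a decrease or no change, so a shift in their balance could be mistaken for evolutionary loss.

The outcome will be ortholog luminescence divided by empty-vector luminescence, matched for cell line, total DNA and treatment. The primary analysis will compare DNA dose trends at 0, 5 and 50 µM forskolin, adjusted after calibration in CHO cells. A positive trend that turns negative as forskolin increases will be provisionally scored as dual coupling. Support for this signature is limited, so assignments will require pathway separation.

Gs will be assigned when dose-dependent stimulation is present, with or without pertussis toxin, and disappears in Gαs/olf knockouts. Gi will be assigned when toxin shifts the response upward or suppression emerges in knockouts relative to parental cells. Toxin resistance will not exclude Gz.

Valid runs require working constitutive Gs and Gi controls and a usable forskolin window. Dissociation BRET will confirm assignments. “Undetectable” will be reserved for orthologs flat throughout, and conclusions will apply only to this expression system.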